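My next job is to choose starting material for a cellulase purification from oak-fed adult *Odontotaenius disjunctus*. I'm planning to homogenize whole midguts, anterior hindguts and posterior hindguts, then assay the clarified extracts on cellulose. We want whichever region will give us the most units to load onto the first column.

Do I need to separate contents from walls? I would if I were ranking activity in the lumen, because most of this beetle's midgut activity stays with the wall and changes the order. But I'm after extractable enzyme, and a unit counts on the column whether or not it ever touched wood. Using contents alone would throw away around four-fifths of the midgut's supply.

I'll homogenize the segments whole, assay each extract, scale to its full volume, and take the region with the most units per beetle, which I expect to be the midgut.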